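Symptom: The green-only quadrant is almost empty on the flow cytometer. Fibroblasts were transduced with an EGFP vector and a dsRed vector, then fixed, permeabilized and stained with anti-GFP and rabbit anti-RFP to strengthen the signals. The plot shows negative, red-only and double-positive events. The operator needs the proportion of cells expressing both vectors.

Most people first adjust compensation, but that corrects spectral spillover and cannot fix antibody binding. Some rabbit anti-RFP reagents recognize EGFP, moving EGFP-only cells into the double-positive quadrant while dsRed-only cells stay put. Run EGFP-only cells through the whole protocol, alongside a tube lacking the anti-RFP primary. Red signal found only with that primary implicates it, whereas signal in both tubes suggests spillover, secondary binding or autofluorescence. Replace a cross-reacting antibody, confirm that fully stained single-reporter samples fall in their own quadrants, and reset the gates before reporting co-expression.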